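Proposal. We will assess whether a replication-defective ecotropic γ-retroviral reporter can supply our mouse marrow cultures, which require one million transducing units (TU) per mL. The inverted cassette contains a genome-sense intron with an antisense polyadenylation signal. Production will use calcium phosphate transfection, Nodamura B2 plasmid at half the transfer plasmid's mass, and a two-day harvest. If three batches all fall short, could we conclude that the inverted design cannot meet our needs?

Review. That inference assumes that using every available aid gives the best possible yield. Yet two of these aids address the same limitation. What we see of any aid is its gain minus its cost, and a cost that was hidden by a large gain can emerge when something else makes that gain unnecessary.

The limitation here is the pairing of genomic and antisense RNA. Early termination within the intron prevents it, whereas B2 only restrains the cellular response. For this class of vector, supplying B2 as well as the intron lowers titer. The evidence is limited, so the size of the loss needs measuring locally, and the proposed explanation, that B2 binds structured genomic RNA and impedes packaging, remains a hypothesis. All three batches could miss the threshold for the same avoidable reason, and an adequate design would be abandoned.

Feasibility should be assessed with B2 omitted, when roughly one to a few million TU/mL is a reasonable expectation. If the authors wish to retain their condition, each of the three batches needs a partner in which empty plasmid replaces B2, with both titered below 20% positive cells. Even a shortfall without B2 should prompt a search for competing splice sites on either side of the packaging signal, and a move to a backbone lacking them if they are present.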